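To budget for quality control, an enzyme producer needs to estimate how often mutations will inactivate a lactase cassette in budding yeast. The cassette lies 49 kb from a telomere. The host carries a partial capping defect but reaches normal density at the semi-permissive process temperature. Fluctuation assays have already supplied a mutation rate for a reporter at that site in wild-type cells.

Let the ordinary rate be μ₀. Suppose resection makes the site single-stranded in a fraction p of surviving divisions, multiplying its mutability by h. Adding unexposed and exposed contributions gives

μ = (1 − p)μ₀ + phμ₀ = μ₀[1 + p(h − 1)].

Normal growth is compatible with small p and very large h. Illustratively, p = 0.01 and h = 300 quadruple the rate. Since rare tracts can exceed 70 kb, budget for about 4μ₀ here, and μ₀ beyond roughly 90 kb. These distances have narrow support, so verify them with reporters at both positions in the production host.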